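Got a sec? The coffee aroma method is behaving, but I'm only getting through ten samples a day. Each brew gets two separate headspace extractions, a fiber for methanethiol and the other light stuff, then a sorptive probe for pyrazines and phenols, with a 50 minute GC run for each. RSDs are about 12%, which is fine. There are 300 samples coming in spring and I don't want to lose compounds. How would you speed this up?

I'd keep both extractions and combine them into one GC run. Ten samples already take nearly 17 hours of GC time, so this could get you close to twenty a day.

If your system can desorb both devices onto one focusing trap, load the probe first and the fiber last, then fire the trap once. That order gives methanethiol the least time to break through or oxidize. Use a cooled trap suited to sulfur compounds, keep separate vials, and extract the next sample during the current run.

Without a shared trap, shorten each run. Ramp quickly to bakeout after the fiber's last target, and speed through the early part of the probe run. Translating the method to a 20 m × 0.18 mm column with the same phase can also save roughly a third against a typical 30 m column, though you may need more split. A single DVB/CAR/PDMS fiber is simpler, but risks weakening methanethiol or the heavier phenols.

A steel-cored probe alone can miss methanethiol, even with a carbon-containing coating. For one extraction, try a thin-film SPME device and one glass-jacketed PDMS stir bar sharing a static headspace (40 °C, 150 minutes, vials overlapped), then desorb them together. Results vary between labs, so check with a low methanethiol spike in coffee.

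Before spring, compare old and new methods on five varied brews in triplicate. Check weak peaks, coelution, carryover and whether RSDs stay near 12%. If methanethiol falls while dimethyl disulfide rises, suspect oxidation and try gentler desorption. Recalibrate, since compounds caught by both devices now add together, and stagger brewing so samples don't age in the queue.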